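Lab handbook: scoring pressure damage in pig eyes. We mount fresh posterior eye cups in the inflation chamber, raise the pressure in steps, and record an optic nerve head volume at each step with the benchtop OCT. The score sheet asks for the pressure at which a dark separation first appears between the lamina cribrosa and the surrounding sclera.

1. Treat each separation as provisional, because scleral birefringence can blacken intact tissue across many slices.
2. Record two orthogonal polarization channels, E1 and E2, with equal reference powers, since one channel misses light.
3. Find the separation in |E1 + E2|² first, to fix the correct slice.
4. View that slice as |E1|² + |E2|², which removes the artifact. Reject gaps that fill, and score unshadowed ones that persist.
5. With only one channel, enter "suspected tear, birefringence artifact not excluded," because appearance cannot decide and the error rate in pigs is uncertain.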